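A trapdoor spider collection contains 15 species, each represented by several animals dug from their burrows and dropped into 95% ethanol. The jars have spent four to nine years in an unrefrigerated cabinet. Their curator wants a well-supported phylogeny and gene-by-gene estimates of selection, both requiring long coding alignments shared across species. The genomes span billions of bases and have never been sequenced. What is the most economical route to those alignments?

Begin with where coding sequence resides. In a large genome, exons are sparse and separated by introns, so shotgun sequencing wastes most reads and splits genes. Capture retrieves only baited loci. A living spider, however, has already spliced its exons together in messenger RNA.

When that spider enters 95% ethanol, its tissues lose water, which probably slows RNA breakdown. Each transcript exists in multiple copies that break at different places, so the surviving pieces overlap and can be assembled. Years later, thousands of shared single-copy genes and BUSCO recovery approaching 90%, perhaps including partial genes, remain realistic. It follows that the jars deserve an RNA pilot, including the oldest, before anyone digs again.

Because usable RNA may be scarce, use a whole animal and preserve another as the voucher. Blot it, powder it over liquid nitrogen, and extract with 900 µl of TRIzol and 8 µl of glycogen carrier, increasing volumes for large bodies. Since natural 28S cleavage can distort integrity scores, pick the best extracts from their full Bioanalyzer Pico profiles.

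Small yields call for low-input cDNA synthesis and amplification, followed by Nextera XT preparation. To obtain long overlaps, select 500–700 bp fragments by two-sided bead cleanup and read 250 bp from both ends.

Trinity or rnaSPAdes then reconstructs transcripts. Collapse redundant versions with CD-HIT at 90% identity and predict coding regions from the longest. Whole bodies contain prey and microbes, so filter out their sequences. Identify orthologs with HaMStR against curated arachnid OrthoDB groups at an E-value below 1e-20, and compare with de novo OMA groups. For the tree, require at least 200 amino acids and at most 50% missing data per alignment.

Breakage can truncate genes, so distinguish complete from fragmented BUSCOs and examine 3′ bias. Subsample reads to assess depth. Failure rates are unknown, so hold spares and turn to DNA or fresh spiders after repeated failures. These expectations are not established for decades of storage, 70% ethanol, formalin, or expression measurements.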